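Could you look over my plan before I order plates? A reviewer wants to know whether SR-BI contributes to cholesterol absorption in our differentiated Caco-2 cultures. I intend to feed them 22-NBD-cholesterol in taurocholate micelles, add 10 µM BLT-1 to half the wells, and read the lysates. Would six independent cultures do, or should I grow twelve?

Change the probe first, because NBD can conceal SR-BI activity however many cultures you grow. Expect BLT-1 to leave its signal around 100% of vehicle while lowering 21-methylpyrenyl-cholesterol uptake by over 60%. Pilot both at 5 µM in 5 mM taurocholate micelles, then calculate replicates from the responsive tracer's effect and variance.

Findings vary between labs, so confirm this locally. NBD uptake can fall with high-dose ezetimibe in Caco-2 cells or SR-BI deletion in mouse macrophages. Before treating it as passive, test carriers, ezetimibe and SR-BI or NPC1L1 knockdown.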